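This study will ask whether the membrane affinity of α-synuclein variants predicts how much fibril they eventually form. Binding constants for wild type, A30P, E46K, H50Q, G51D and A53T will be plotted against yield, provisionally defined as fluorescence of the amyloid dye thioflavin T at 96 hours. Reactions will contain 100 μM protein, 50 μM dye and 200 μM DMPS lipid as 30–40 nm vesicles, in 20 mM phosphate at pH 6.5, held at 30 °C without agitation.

The provisional outcome will be replaced, because it would build the correlation on a temporary order. With DMPS under these conditions, E46K and G51D trail wild type around day four but exceed its signal some 50-fold or more at 400 hours. H50Q surges sooner, reaching about 30 times wild type by 100 hours.

Fluorescence will therefore be collected every 20 minutes for 400 hours from sealed triplicates, with and without lipid, after detector headroom has been checked. Ranks will be tabulated at 40, 100, 200 and 400 hours. G51D will serve as the positive control, and a plate with no late rise will be investigated and repeated. Late increases will be accepted once well volume, protein integrity and fibrils are verified and an independent preparation agrees.

Since the variants' fibrils might bind dye differently, yield will be estimated as one minus the fraction of starting protein that remains soluble. Reaching 400 hours does not demonstrate completion, so the outcome will be named conversion at 400 hours. Affinity will be plotted against that quantity.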